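Cells begin responding to an experimenter before the measurement starts. Sealing a recording pipette onto a cultured neuron, for instance, sets off a calcium wave that reaches some of its neighbours. For several minutes those cells fire more readily, so an early recording exaggerates their natural excitability.

Likewise, intestinal organoids freshly broken up for propagation establish poorly in a dose of interferon gamma that they tolerate after resting. Nobody knows the mechanism, but here too a condition created by handling looks like a property of the cells.

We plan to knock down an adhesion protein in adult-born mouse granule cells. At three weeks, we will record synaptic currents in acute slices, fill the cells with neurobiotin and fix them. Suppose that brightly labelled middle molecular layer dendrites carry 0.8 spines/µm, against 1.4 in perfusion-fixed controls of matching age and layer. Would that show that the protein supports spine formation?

Only the knockdown cells undergo physical disturbance while alive. They are cut like the organoids and patched like the cultured neurons, so any reaction will be credited to the missing protein. One might hope that this works against the finding, since CA1 neurons gain spines in slices. But filled immature granule cells can show about 45% lower density, regardless of bright labelling, possibly because their newest spines retract. An ineffective knockdown could give these very numbers.

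The result would therefore not establish a role. Waiting helps in both parallels, but no delay is known to restore these counts. Instead, patch and fill control cells with the same time since slicing, filling duration and fixation. The deficit appears roughly proportional across groups, so judge the protein by the knockdown-to-control ratio among filled cells, and check that ratio in perfused animals.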